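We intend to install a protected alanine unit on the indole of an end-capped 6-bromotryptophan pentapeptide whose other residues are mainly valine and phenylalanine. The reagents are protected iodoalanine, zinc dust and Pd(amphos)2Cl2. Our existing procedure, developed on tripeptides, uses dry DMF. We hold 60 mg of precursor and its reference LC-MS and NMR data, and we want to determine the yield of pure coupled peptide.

Solvent selection will precede all preparative work. Success with soluble tripeptides says little about this pentapeptide, which may dissolve poorly in DMF and then give low conversion with extensive debromination. We will not count on heat or additional reagents to correct that.

We will inspect the precursor at working concentration in DMF and in 3:2 DMF/DMSO. If DMF alone leaves solid, small reactions will be run in 3:2 and 3:1 DMF/DMSO with identical reagent loadings. Some residual solid will not disqualify the 3:1 mixture. Neat DMSO is compatible with the chemistry, but DMF-rich mixtures are expected to perform better. Because the ratios are not broadly validated, our own pilots will decide.

Zinc will be stirred for about four minutes in 2% aqueous HCl and rinsed quickly with water, ethanol, acetone and dry ether. It will be vacuum-dried at 100 °C for one hour, kept under argon and redried for 30 minutes before use. The peptide solution, made with anhydrous solvents, will be degassed with argon for 30 minutes.

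A vial holding zinc (4.4 equivalents) and catalyst (10 mol%) under argon will receive solvent, iodoalanine and peptide solution, in that order. We will use two equivalents of iodoalanine instead of the usual four to ease purification. After a five-minute purge, the sealed vial will be stirred vigorously at 40 °C for 24–48 hours, cooled and centrifuged.

Product, bromide and debrominated peptide (78 Da below the bromine-79 precursor) will each be integrated at 220 nm, since overall conversion includes bromine loss. The target is 80–90% product with under 10% debromination. A large shortfall will trigger a review of dissolution and moisture.

The better mixture will be scaled up and the product purified by reversed-phase HPLC. Yield will be reported only after NMR, because an alanine by-product can co-elute, escape LC-MS detection and inflate the weight.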